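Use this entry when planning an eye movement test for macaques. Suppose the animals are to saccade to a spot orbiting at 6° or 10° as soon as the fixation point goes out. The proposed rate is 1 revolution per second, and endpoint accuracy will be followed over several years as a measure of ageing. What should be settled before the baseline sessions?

**Possible problem:** In humans making speeded saccades at radii of 4–12° without postsaccadic feedback, revolving targets draw saccades that fall short, even at readily tracked speeds. At 12°, the loss approaches half the amplitude by 2 rev/s. That is a reason to check your macaques, since a speed-related shortfall could be mistaken for poor oculomotor function.

**Check:** Human undershoot appears to depend on linear speed, so borrow 20°/s as a trial ceiling. The conversion f = v/(2πR) gives 0.53 rev/s at 6° and 0.32 rev/s at 10°. Test around those values at both radii, equating linear speed in one set and revolution rate in another. Include stationary spots throughout, and compare each animal's gain, its amplitude divided by radius. Extinguish the spot at saccade onset to limit adaptation. Make sure that reward windows and exclusion rules do not remove short saccades.

**Action:** Adopt one ceiling if gain is acceptable and agrees at equal linear speed, or otherwise one per radius. Assess angular lag and scatter separately, as good gain does not guarantee good direction. Fix the long-term speeds from the animals' own pilot data.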